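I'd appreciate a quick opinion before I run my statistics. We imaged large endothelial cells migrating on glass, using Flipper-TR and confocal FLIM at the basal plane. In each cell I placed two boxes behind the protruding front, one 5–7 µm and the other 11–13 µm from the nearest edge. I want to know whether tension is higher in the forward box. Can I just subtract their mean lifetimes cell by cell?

The outermost 1–2 µm of a cell on glass has a raised lifetime even without protrusion, probably from free membrane entering the optical section. That biases regions touching the outline. Your nearest box starts 5 µm in, well clear of it, so go ahead. Calculate forward minus inner lifetime for each cell with identical fit settings, average within each independent experiment, and report the mean difference with its confidence interval. A positive value generally indicates higher tension in the forward box.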